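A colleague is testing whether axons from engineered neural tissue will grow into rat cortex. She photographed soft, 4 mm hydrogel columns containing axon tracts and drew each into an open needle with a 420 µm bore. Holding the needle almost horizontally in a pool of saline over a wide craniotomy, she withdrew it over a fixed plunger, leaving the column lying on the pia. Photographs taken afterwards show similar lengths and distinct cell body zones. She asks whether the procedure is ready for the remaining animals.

Her delivery procedure is suitable as it stands. Open needles endanger soft, organised grafts when they are driven through brain, because tissue can enter the bore and press the contents against the plunger. That calls for a sealed, slit cover that is broken at the target. Here the tip stays in saline and the column is laid on the surface, so nothing forces tissue into the bore. A cover would add bulk and an unnecessary tug beside exposed cortex.

She should continue as follows.

1. Image each column shortly before surgery, recording its length, the position of its cell bodies and the extent of its axons.
2. Expose the cortex and open the dura under the approved surgical protocol. Control bleeding and keep the surface under sterile saline.
3. Draw the column gently into the needle with medium, avoiding bubbles and noting which end will emerge first.
4. Position the tip just above the pia under the operating microscope, keeping it clear of vessels and the dural edge.
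5. Hold the plunger still and slowly draw the needle back, so that the column settles without buckling.
6. Photograph it in place with a scale, and compare the internal zones with the earlier image. Record any kink or displacement.
7. Protect the site and close without pressing on the graft.
8. At the endpoint, fix the brain and leave the adherent membranes in place, since peeling them away could remove the column. Label and image a block containing the entire graft and the cortex beneath it, using a graft-specific marker to distinguish its axons from the host's.

Good placement does not guarantee that the axons will persist. She should therefore report graft survival and cortical ingrowth separately for every animal.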